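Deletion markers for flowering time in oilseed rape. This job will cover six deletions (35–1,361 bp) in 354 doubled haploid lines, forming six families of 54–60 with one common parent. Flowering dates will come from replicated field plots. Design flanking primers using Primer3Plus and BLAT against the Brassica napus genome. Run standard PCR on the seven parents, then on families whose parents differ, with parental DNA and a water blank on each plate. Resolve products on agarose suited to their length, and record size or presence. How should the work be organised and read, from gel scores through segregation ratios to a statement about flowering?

Each doubled haploid should show one parental allele, with the deletion giving the shorter product, and each family with differing parents should segregate about 1:1. Score against the parental lanes on plates with clean blanks, using short amplicons and roughly 3% agarose for the 35 bp deletion and about 1% for the largest. Test ratios by chi-square. With 54–60 lines, splits as uneven as about 22:36 are within chance. Then compare line mean flowering dates between allele classes within each family, and combine informative families in a model that includes family.

The reading could be undone if primers also amplified the homoeologous copy, or if failed reactions were scored as absence. BLAT screening and the parental test address the first before any family is run, since a shared extra band is recognisable and an uninformative assay can be redesigned. With size markers, an empty lane is simply missing data. With presence markers, repeat the negatives. Widespread misscoring would also tend to show as non-parental patterns or distorted ratios, while occasional errors would slightly weaken an association.

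The straightforward reading therefore holds. For each marker, report allele counts, fit to 1:1 and the flowering difference in days with its confidence interval, allowing for six tests. Because these families inherit long chromosome blocks, a significant difference means that the deletion marks a region affecting flowering and can be used to select for it in these crosses.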